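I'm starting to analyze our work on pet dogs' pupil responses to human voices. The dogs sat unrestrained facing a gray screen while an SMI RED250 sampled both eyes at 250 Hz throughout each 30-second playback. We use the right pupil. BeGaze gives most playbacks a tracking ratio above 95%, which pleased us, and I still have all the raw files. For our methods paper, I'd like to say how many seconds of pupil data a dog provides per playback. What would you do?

I would count those seconds directly, because multiplying the ratio by 30 could badly flatter your recordings. SMI leaves anything labeled a blink out of its losses, and there appears to be no cap on blink duration. If a head tilt hides the right eye for ten seconds and that gap is called a blink, the ratio can remain excellent.

1. Export timestamps, diameters and event labels for each eye, without filling gaps.
2. Count right-eye samples with a diameter above zero and no blink label. Divide by 250 for measured seconds, or by 7,500 for coverage.
3. Find each playback's longest blink, and provisionally reject the playback if it exceeds five seconds. Review low coverage too, as brief gaps add up.
4. Cut 100 ms on either side of blinks, finish cleaning, and recount for usable seconds.
5. Publish the median and minimum of both times for retained playbacks, plus exclusions under each rule.

These thresholds come from limited human data, so tune them to your dogs. Plot coverage against the ratio, and view both eyes' traces with blink labels where they disagree. Prolonged or one-sided gaps point toward lost tracking.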